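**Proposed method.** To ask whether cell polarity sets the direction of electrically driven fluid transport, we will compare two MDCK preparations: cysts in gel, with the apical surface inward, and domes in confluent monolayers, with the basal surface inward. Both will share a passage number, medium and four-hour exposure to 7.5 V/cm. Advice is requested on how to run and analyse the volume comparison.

**Reviewer's comments.** These preparations differ in their attachments as well as in the property under test. If a stimulus acts on an attachment that only one group has, its effect gets credited to the intended difference.

Only the domes are continuous with a sheet, and that sheet undergoes electrotaxis, or collective movement along the field. Expect cysts to swell while domes empty, probably because their rims give way. This would look persuasively like basal-to-apical transport in both.

Once the sheet is held still, however, domes swell too. Transport seems to run into the lumen with either polarity, though that conclusion remains provisional. Add these steps.

1. Find the LY294002 concentration that inhibits PI3K just enough to stop flat sheets. Expect about 25 µM, with backward movement at 50 µM.
2. Pretreat for one hour and maintain that dose. Give both preparations field and sham runs, with and without drug.
3. Collect 1 µm slices every ten minutes, including the cells around each dome.
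4. Define "stationary" from sham motion without viewing volumes. Use only qualifying domes in the polarity comparison, and report the others separately.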